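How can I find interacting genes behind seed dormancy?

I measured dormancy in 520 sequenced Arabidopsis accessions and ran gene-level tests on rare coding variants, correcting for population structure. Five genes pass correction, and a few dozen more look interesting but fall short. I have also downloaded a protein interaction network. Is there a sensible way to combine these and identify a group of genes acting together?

Build a shortlist that goes past your five hits but stays small, then give it to HotNet2. Apply Benjamini–Hochberg adjustment to all your p-values and select network genes with adjusted values under 0.5. Should fewer than 20 qualify, which is normal, select the leading 20 network genes by raw p-value instead. Score those as −log p and everything else as zero.

Think of HotNet2 as a sieve for that list, since it seldom recovers anything you left out. Supplying only significant genes sacrifices sensitivity and may stop it running. Supplying 50 or 100 can leave you with more false genes than true ones. Hunting for an elbow in the local FDR curve gives unpredictable cutoffs.

Afterwards, show the output for all four δ thresholds, note the persistent genes, inspect each one's variants, and mention strong unconnected hits separately.

This advice comes from simulated human exomes, so its transfer to plants is uncertain, especially for very polygenic traits. Test your result by rerunning the entire procedure, selection included, on phenotype permutations that preserve population structure.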